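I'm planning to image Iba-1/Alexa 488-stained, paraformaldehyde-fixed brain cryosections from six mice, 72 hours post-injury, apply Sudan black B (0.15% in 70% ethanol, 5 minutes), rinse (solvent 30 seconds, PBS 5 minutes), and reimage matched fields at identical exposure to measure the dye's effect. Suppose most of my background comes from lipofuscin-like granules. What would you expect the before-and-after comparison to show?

Matched fields and identical exposures would show that fluorescence changed, but would not identify which part of the treatment changed it. If the dye were wrongly credited, the hidden step would most plausibly be the ethanol exposure. To explain a large drop, however, the solvent would have to remove much of the granules' fluorescence in about five minutes. Lipofuscin is heavily cross-linked, poorly extractable material that survives even paraffin processing, so that contribution should be small. Bleaching during the first acquisition should also be minor at ordinary exposures. An adjacent section given solvent alone would measure both, but is unlikely to change the interpretation.

A second possible error is reading dimmer microglia as lost Iba-1 staining. Sudan black accumulates in lipid-rich granules and absorbs excitation and emitted light. Some granules lie inside microglia and macrophages after injury, so part of their original green signal was background. The dye can also attenuate genuine Alexa 488 fluorescence, but this brief treatment is unlikely to erase a reasonably bright label distributed through the cytoplasm and processes.

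The comparison should therefore show a marked fall in granular background, attributable mainly to Sudan black, with a smaller reduction in diffuse fluorescence. Iba-1-positive cells should remain visible and stand out more clearly, although their absolute intensity may fall and the faintest processes may weaken. Measuring granules, granule-free processes and nearby unlabelled tissue separately will distinguish the gain in contrast from any loss of specific signal.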